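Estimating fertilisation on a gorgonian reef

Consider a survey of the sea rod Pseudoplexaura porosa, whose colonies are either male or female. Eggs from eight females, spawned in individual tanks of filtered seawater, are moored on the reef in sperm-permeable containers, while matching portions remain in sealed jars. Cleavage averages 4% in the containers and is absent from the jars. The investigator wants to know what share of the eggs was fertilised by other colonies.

In hermaphrodites that can self, a few percent fertilisation may come entirely from the parent's own sperm, even with blank sealed controls, and offspring genotypes are needed to identify the source. These egg donors, however, are females and make no sperm, so any fertilising sperm came from another colony.

The ordinary calculation therefore applies. Divide cleaving eggs by eggs scored for each female, then report the mean and its uncertainty. The jars give no sign of stray sperm or development without sperm. Other colonies fertilised about 4% of the eggs.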